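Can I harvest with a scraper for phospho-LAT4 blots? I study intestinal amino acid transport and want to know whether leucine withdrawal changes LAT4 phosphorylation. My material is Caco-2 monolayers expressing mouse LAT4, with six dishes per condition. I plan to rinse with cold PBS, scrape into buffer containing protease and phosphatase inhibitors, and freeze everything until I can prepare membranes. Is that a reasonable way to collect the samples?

Yes, go ahead and scrape. The harvest that causes trouble for LAT4 is scraping mucosa off a piece of small intestine. That probably breaks cells open while mixing them with mucus and digestive proteases, and the transporter can end up too degraded to blot despite quick freezing. With that tissue, you would wash thoroughly and release intact villi in cold EDTA before lysis.

Your cells grew in a dish, so they have never been bathed in gut contents or pancreatic juice. A slow detachment would add handling time with no digestive material to remove.

Put the dishes on ice, rinse twice with cold PBS, and scrape into your cold inhibitor buffer. Keep both kinds of inhibitor, because cultured cells still have their own proteases and phosphatases. Snap-freeze, store at −80°C, and prepare membranes as planned. Alternate between conditions as you harvest so that neither waits longer.

Load equal amounts of protein, calculate (phospho-LAT4/actin)/(total LAT4/actin) for each dish, and repeat the experiment on independent passages.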